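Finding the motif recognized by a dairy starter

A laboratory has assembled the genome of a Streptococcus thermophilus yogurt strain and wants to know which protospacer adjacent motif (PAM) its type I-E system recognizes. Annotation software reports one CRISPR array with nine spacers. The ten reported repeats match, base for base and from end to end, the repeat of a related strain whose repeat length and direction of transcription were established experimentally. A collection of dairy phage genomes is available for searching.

Use the spacers as reported, oriented according to the related strain.

Short arrays sometimes need correction first. When a finder has few intact repeats to work from, it can report too short a repeat and attach the remainder to every spacer. Those bases count as mismatches against real targets and can cover the PAM position. Here, however, the reported repeat equals an experimentally established one over its whole length. No remainder exists, and trimming would only discard real spacer sequence.

Search the nine spacers against the phage genomes, excluding any matches within CRISPR arrays. Extend each alignment to the full spacer length before applying the mismatch limit, since a local alignment can omit poorly matching ends. Take about ten bases from each side of every accepted target, reading the strand that matches the spacer. Collapse redundant targets and draw a sequence logo for each flank.

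A type I PAM should directly adjoin the protospacer's 5′ end and be supported by several independent spacers. It remains a prediction until an interference assay confirms it.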